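A circadian biologist would naturally assume that a period change shared by every replicate is real. Yet when recordings hold only a few shallow cycles, timing the troughs can indicate shortening while timing the downward crossings indicates lengthening, probably because the waveform changes between cycles. Replicates cannot expose a bias that comes from a choice they all share.

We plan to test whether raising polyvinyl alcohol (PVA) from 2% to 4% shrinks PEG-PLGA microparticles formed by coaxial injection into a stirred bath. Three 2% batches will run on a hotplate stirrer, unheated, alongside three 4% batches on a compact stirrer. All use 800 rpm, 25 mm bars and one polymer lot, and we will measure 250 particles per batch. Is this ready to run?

Here too, each set of repeats has something built into it that its scatter cannot reveal. The batches correspond to the recordings, and the stirrer to the timing landmark. Worse, the stirrer changes along with the PVA, so its contribution could either pass for a surfactant effect or cancel one. A recording can be reanalysed, but these particles would have to be remade.

The plan is not ready. Two stirrer models at the same setting can give mean diameters about a third apart, probably because they deliver different agitation. The evidence is too limited to say which will give larger particles. Matching displays and tight triplicates do not exclude this, and nor does calculating that the necessary speed error is implausible. Make all six batches on one stirrer, with the same vessel, bar and needle. If both machines are needed, run both PVA levels on each, and check that the effect appears within each stirrer.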